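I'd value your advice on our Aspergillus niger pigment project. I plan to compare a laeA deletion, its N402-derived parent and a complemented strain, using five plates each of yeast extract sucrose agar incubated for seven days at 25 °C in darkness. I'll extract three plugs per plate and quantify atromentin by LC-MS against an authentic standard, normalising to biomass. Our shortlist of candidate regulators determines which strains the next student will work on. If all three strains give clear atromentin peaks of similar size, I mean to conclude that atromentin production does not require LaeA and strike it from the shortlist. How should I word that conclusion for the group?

The measurement is well designed. An authentic standard supports the identification, complementation controls for incidental changes in the mutant, and biomass normalisation handles modest growth differences. The three plugs are subsamples, leaving five replicates per strain. With 20% variation between plates, the confidence interval on a strain difference would be roughly 30% either way, ample to exclude a severalfold loss. Carryover or medium background is unlikely to mimic full-sized peaks in every mutant sample.

Clear peaks in a true deletion would therefore show that the fungus can make atromentin without LaeA. The weakness lies in moving from that finding to removing a candidate regulator, which assumes that this culture would have revealed its influence.

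Yeast extract sucrose agar typically supplies around 150 g of sucrose and 20 g of yeast extract per litre. That provides grams of carbon source per plate and abundant amino acids, including the precursor tyrosine, against what is probably micrograms to milligrams of pigment. The medium is chosen to drive secondary metabolism hard, and strong nutritional induction could bypass a regulatory input that matters on leaner media. LaeA acts within the velvet system, which responds to light and developmental state, so constant darkness also samples only one setting.

Day seven adds a further limit because it measures an accumulated pool. If production levels off, a mutant working at half the rate could catch up by harvest. More replicate plates would resolve neither issue, and a mistaken exclusion would probably never be revisited by the next student.

Tell the group: "LaeA was not required for atromentin production in the N402 background on yeast extract sucrose agar after seven days at 25 °C in darkness; accumulated levels were similar in all three strains." Keep LaeA on the shortlist, marked as untested under other conditions. That statement would be secure. Dependence elsewhere is unproven, but is a real enough risk that this experiment should not eliminate the candidate.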